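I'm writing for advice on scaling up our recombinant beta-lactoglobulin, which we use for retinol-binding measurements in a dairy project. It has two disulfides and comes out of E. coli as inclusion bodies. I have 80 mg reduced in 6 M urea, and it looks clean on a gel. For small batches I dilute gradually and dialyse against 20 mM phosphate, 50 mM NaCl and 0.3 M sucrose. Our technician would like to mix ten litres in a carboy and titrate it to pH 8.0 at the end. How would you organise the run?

Your technician's approach is fine. The occasion to hesitate over a final titration is a refold containing arginine free base. That additive makes lightly buffered phosphate about two pH units more alkaline, and acid added to restore the recipe's value can cancel some of its protection against aggregation. One then tests the buffer with and without correction. You are using sucrose, which does not act as a base, so there is no rise in pH to preserve.

Mix the carboy thoroughly, let it reach cold-room temperature, and adjust it to 8.0. Lower the urea gradually on ice as you normally do, ending with at least 160 mL so that the protein is at or below 0.5 mg/mL. Divide it among bags of your usual width, and keep your usual ratio of bath to sample, making more buffer if necessary. Allow about 16 hours, then another 6–12 in a fresh bath.

After centrifuging, check retinol binding and run a non-reducing gel for covalent oligomers. Confirm that an aliquot tolerates your storage buffer before transferring the rest.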